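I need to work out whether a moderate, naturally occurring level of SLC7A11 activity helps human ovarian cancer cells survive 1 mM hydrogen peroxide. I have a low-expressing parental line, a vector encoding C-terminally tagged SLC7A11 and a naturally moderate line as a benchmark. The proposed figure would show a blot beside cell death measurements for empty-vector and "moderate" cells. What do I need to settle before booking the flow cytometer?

The answer will hang on which cells I call moderate. At this peroxide dose, overexpression giving around five times parental cystine uptake is protective, whereas around nine times sharply increases death. If I get the level wrong, I could report the opposite conclusion.

My instinct is to take the population whose band resembles the benchmark's, since bands roughly rank unmodified lines by uptake. But low-expressing human cancer cells given tagged SLC7A11 can need more protein than a naturally moderate line to transport as much cystine. A matching band could leave me short. Simply grabbing the strongest band could overshoot, and the size of the gap isn't established. I have to measure uptake.

First, I'll set the target as benchmark uptake divided by parental uptake, expecting something like two to five. I'll use 12-well plates and medium with 5 µM cystine and 0.04 µCi of [14C]cystine, with erastin wells to confirm that the signal reflects SLC7A11. These plates must stay unstressed, because peroxide itself raises uptake.

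Second, I'll make several expression levels and deliberately keep one with a heavier band than the benchmark.

Third, I'll assay those populations beside the benchmark and run their lysates on one unsaturated blot. For each, I'll calculate uptake per microgram of lysate protein and divide it by the loading-normalised SLC7A11 signal. If that ratio is reproducibly lower in my engineered cells, choosing by band would have undershot.

Fourth, I'll select and name the populations by their uptake relative to the parent. Those values belong in the figure next to the blot, so that readers can see what "moderate" means.

I'll book the scintillation counter first. Whichever population transports like the benchmark goes into the peroxide experiment, however heavy its band.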